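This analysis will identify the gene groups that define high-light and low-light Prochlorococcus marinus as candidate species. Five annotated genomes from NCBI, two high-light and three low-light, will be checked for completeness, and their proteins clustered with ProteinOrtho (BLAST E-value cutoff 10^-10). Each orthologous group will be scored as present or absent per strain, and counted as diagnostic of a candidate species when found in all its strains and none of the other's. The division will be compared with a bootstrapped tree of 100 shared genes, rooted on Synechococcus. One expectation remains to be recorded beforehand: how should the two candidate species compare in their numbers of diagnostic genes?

A diagnostic group must occur in every member of one set and no member of the other, so adding genomes can only shorten the list. Being shared by two strains is an easier test than being shared by three. High-light strains also form a fairly compact clade, whereas low-light strains span several deep lineages, whose common genes are largely those of the whole genus.

We therefore expect more diagnostic groups for high-light, even though low-light genomes are often larger. However, the choice of strains could reverse this. Three close relatives from a large-genome low-light lineage could share hundreds of genes missing from other low-light strains. With so much accessory variation, five genomes cannot separate defining genes from those the sampled strains happen to share.

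The counts will thus be read as provisional lists, with no implication that either group is more distinct. If the rooted tree nests high-light within low-light, the latter will not be treated as one species. Before calling any genes defining, we will add genomes across the lineages and check whether counts level off in equal-sized subsamples.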